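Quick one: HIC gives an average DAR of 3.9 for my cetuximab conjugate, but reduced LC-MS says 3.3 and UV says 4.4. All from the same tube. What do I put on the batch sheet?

Put "Average DAR 3.9 (HIC)" on the sheet, and record the LC-MS and UV values as supporting results. Don't average them. That assumes a conventional cysteine conjugate with well-resolved HIC peaks, and no specification naming another method.

The spread is unsurprising, and both differences run in familiar directions:

1. Reduced LC-MS often reads low because loaded chains ionize differently or lose payload in the source. Cetuximab also has Fab glycans that complicate the heavy chain spectrum, so use PNGase F under denaturing conditions and soften the source. Check that you calculated DAR as twice the sum of the average light and heavy chain loads.

2. UV reads high with residual free linker-drug, scattering or inaccurate extinction coefficients. Correct A280 for payload absorbance, then desalt an aliquot and reread it. A drop toward 3.9 suggests free drug, which you should remove from the batch before cell assays.

3. HIC depends on correct peak assignment and recovery. Locate DAR 0 with naked cetuximab and make sure the DAR 6 and 8 species elute.

If this is a lysine conjugate, or HIC gives an unresolved hump, report deglycosylated intact MS instead. Whichever applies, use the same method for every lot.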